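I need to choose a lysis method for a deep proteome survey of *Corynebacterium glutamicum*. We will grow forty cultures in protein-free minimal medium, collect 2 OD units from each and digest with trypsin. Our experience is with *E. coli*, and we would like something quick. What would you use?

Contaminating protein from the broth is a common fear, but your medium contains none. The bigger change is the heavier envelope. Methods developed on accessible material can under-report whatever lies beyond a tighter barrier. Even a porous membrane between cultured cells can hide lipid transfer, possibly by stopping the larger carriers. Your organism's waxy wall might similarly keep proteins off your list, though that needs testing.

The quick candidate is neat trifluoroacetic acid: 50 µL for 5 minutes at 55 °C, then 450 µL of 2 M Tris base. In *Staphylococcus aureus*, however, it can cut peptide identifications to a third of those from bead-beating while killing and protein yield look satisfactory. Pilot both methods in triplicate on one *Corynebacterium* culture, keeping peptide loads and acquisition identical and match-between-runs disabled. Commit your forty samples to acid only if the peptide counts are close.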